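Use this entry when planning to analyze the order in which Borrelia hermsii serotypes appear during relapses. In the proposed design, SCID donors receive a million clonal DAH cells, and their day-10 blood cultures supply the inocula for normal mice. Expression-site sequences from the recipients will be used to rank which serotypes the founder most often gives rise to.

1. Assume donor cultures are mixed. Switching requires no antibody, and most already contain variants that your ranking would count as new if they surfaced in recipients.
2. Sequence expression-site amplicons from the original stock and day-3 and day-10 donor blood, both uncultured and cultured, to find where double peaks first appear.
3. Include a known blend, because small minorities escape detection.
4. If only day 10 is mixed, try day 3, which might supply enough unmixed cells.
5. Rank relapses only from recipients whose inoculum passed typing.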